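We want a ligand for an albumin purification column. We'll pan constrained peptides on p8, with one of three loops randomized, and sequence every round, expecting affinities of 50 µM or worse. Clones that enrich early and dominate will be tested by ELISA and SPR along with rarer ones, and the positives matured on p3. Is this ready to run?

Your pass mark sits close to the strongest response you expect, and under those conditions feeble activity reads as none. Similarly, a biotin pulse that drives enzymatic protein tagging in cell lines can leave primary T cells blank, although a larger, longer dose works. Repeated multivalent panning probably retains binders too weak for either of your assays, so you could discard them as fast growers.

Change that rule first, because an early, dominant clone that fails both assays can be the best parent. Keep it beside your best confirmed binder, and test competition between them. Pan its single-position NNK variants for two rounds, with and without target. If selection depends on target, randomize its untouched loops separately on p8 before moving improved clones to p3.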